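A preparation whose components can still react or rearrange may change before it is measured. For example, an engineered protein complex can leave a purification column correctly assembled, then shed subunits that pair up with each other. These new pairs possibly supply activity that gets credited to the original complex. Its composition was known only at the moment of capture.

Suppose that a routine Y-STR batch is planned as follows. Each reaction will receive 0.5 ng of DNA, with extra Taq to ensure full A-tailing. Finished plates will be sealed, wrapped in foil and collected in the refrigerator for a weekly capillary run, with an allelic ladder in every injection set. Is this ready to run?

These plates also wait with their working parts present, which lets early forms give way to later ones. The correctly tailed allele, N, corresponds to the intact complex, although the change here would be chemical. Lengthened product would be miscalled as off-ladder. Refrigeration cannot be relied on to prevent this.

With susceptible kits, N+1 accumulates even at 4°C and can eventually replace N, probably because Taq adds a second untemplated base. Amend the plan:

1. Use only enough Taq and final extension to remove N−1, since both promote N+1.
2. Straight after cycling, freeze at −20°C or add EDTA to about 3 mM; 1 mM is insufficient.
3. On the first batch, run a fresh aliquot, then compare stabilised and untreated portions with it after a week.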